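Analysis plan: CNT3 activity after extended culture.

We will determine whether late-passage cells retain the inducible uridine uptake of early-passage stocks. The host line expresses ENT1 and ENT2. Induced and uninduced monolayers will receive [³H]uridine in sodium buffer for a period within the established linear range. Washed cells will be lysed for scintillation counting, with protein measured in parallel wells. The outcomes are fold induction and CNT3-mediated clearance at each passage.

The standard first choice is to suppress both equilibrative transporters with dipyridamole, and we will use it at 5 µM in all wells.

That choice needs reconsidering when unlabelled uridine is quantified by mass spectrometry. There, the cells' own uridine contributes to the reading, and fuller blockade can raise the control and narrow the ratio, possibly by preventing its exit. Our readout is tritium. Endogenous uridine yields no counts however much is retained, so this concern gives us no reason to change inhibitor or add a comparison of inhibitors.

Counts will be corrected for counter background, converted to picomoles using the specific activity, and divided by incubation time and protein. Fold induction will be the induced rate divided by the uninduced rate. Clearance will be calculated as (induced rate − uninduced rate)/uridine concentration. Rates in pmol/min/mg and concentration in µM give clearance in µL/min/mg.

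We will report both outcomes for each independent culture and compare early with late passages. The acceptable range will come from our own known-good stocks assayed under the same conditions.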